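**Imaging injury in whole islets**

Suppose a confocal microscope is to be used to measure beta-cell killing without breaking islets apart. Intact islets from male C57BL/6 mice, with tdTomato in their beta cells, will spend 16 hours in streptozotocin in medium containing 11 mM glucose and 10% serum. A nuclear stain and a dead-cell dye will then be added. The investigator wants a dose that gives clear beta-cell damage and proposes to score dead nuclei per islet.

A tally of dead nuclei favours the harshest dose, which is the wrong one here. Under these conditions, 1 mM streptozotocin reduces beta cells specifically, though it should not be assumed to remove them all. At 1.5 mM, nearly the whole islet dies, non-beta cells included.

Image the same islets before and after exposure to vehicle or 0.5, 1 or 1.5 mM freshly dissolved drug, matching groups for starting size. In the final stacks, count nuclei that exclude the dead-cell dye, and classify them by whether the surrounding cell contains tdTomato. Check that staining and imaging reach the core. Divide each type's living count per islet by its vehicle count. Dead cells cannot be classified, as the reporter disappears from dying beta cells.

Why should non-beta cells die at the higher dose? Nobody has established the reason. Uptake through GLUT2 explains the drug's preference for beta cells, but does not settle what kills their neighbours. The choice of dose does not depend on that answer: use 1 mM, and reduce it if living non-beta cells also decline.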